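What do you remove when you leave something out? Biochemists omit a carrier protein, see a ligase stop building chains of the tag ubiquitin, and conclude that the carrier hands the tag over. Yet with one shortened ligase, even a carrier unable to hold ubiquitin supports the reaction. Nobody knows how.

Or take delivery particles whose cargo is labelled to produce light. Unlabelled particles can glow too, possibly because their own proteins weakly activate the detection enzyme. A buffer blank misses this, and the cargo is overestimated. Both controls discard a whole object to test one property.

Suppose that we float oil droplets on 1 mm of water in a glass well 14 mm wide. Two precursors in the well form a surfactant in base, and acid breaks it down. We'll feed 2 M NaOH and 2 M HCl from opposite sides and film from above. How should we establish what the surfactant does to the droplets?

Our switch arrives as a stream of material, and material has effects beyond its intended chemistry. The feeds are our carrier protein or particle, and making surfactant is the single property of interest. Compare pumps on with pumps off, and the surfactant collects credit for everything.

In fact, opposed molar acid and base can drive paired vortices at this depth with no surfactant forming, possibly through buoyancy. Flow away from the base therefore doesn't identify Marangoni driving, the pull of a surface tension gradient.

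So keep both feeds running, hold depth and rate fixed, and omit each precursor in turn. Unlike the glow, this background has a shape, so don't reduce it to one number. Map circulation by particle image velocimetry over about two minutes, and separately record where droplets gather. Expect vortices to survive both omissions, and clustering near the base to need the complete mixture.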